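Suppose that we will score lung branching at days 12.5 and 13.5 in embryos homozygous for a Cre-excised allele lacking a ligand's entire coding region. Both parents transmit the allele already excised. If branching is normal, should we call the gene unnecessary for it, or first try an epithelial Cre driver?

A negative result after Cre deletion invites doubt, because cells that a tool misses can conceal an effect. Similarly, a reporter in injured hearts overlooks many activated fibroblasts, probably by lagging, and blurs comparisons. In lung, early Shh-Cre can miss Wnt5a defects that later Sox9-Cre reveals, probably by sparing cells. Reports conflict, so such conditional negatives need checking before anyone says "dispensable".

That explanation requires some cells to retain a working copy. These embryos inherit none, so no cell can escape, and another driver would have nothing to delete. Genotype as usual, compare with wild-type littermates, and, if they match, report the gene as unnecessary for the branching traits and stages examined.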